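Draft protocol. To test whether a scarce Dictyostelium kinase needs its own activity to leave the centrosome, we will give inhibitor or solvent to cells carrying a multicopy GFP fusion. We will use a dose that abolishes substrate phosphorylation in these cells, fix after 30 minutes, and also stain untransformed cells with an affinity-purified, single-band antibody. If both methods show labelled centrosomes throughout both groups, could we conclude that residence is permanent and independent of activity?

Comments. Poor drug uptake is the obvious worry, but the loss of phosphorylation excludes it.

More troubling is that the comparison uses a regulator in surplus, which can raise the baseline until treatments look alike. The bacterial activator BjaR, when overproduced, fires without its inducer, leaving less for induction to reveal.

Your solvent control could likewise be occupied constantly, so drug-induced retention would be missed. The antibody might look equally constant by binding a permanent neighbour concealed in its band. The conclusion would not follow, because two methods with different ways of faking permanence cannot certify one another. Revise as follows.

1. Tag the native gene with mNeonGreen, adding no promoter, and check the locus and growth.
2. If brightness is inadequate, switch to tandem mNeonGreen without increasing expression.
3. Film solvent-treated cells with red tubulin every 15 seconds to establish whether and when the signal leaves.
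4. Repeat with inhibitor, comparing departure at matched mitotic stages.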